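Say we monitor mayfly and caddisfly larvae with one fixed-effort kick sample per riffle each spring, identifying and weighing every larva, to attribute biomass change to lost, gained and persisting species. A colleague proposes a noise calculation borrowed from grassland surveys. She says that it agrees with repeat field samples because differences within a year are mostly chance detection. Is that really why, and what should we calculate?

Her explanation is possible but unsettled. The agreement is known from small suction-sampled plots at one site, which may simply be an easy case.

What can be derived is narrower. A year's catch reflects that year's community and the sampling of it. Shuffling two catches at fixed totals preserves their difference in numbers, so subtracting the shuffle removes real decline. Now divide one catch of N larvae at random, giving a Poisson number with mean N/2 to A and the rest to B, with neither empty. Both come from the same year, so their difference contains no decline.

Define loss as minus the biomass of A-only species, gain as that of B-only species, and shared change as the remainder. By symmetry, loss and gain cancel on average. This is lag zero. Detection depends on sample size, so compare years with those same halves.

Nothing here shows that halves match separate kicks. Take duplicate kicks in several riffles, pool each pair and split it repeatedly. Use halves if actual losses and gains fall within the resulting range, and true replicates if they are consistently greater.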